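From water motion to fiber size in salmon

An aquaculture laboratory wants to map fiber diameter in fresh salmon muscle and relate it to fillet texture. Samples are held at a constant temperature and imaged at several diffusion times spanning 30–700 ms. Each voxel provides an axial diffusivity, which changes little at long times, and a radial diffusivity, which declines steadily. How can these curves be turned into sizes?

Most people would begin by treating axial diffusivity as the free diffusivity, D0, since water moving lengthwise meets few membranes. Following the radial curve to its source shows the risk.

Water moving sideways encounters membranes of permeability κ. In the random permeable barrier model, these define a length ℓ = D0/(2κ) and a time τ = ℓ²/D0. For fibers of diameter a, membrane density is ζ = 2ℓ/a. Rearranging gives

a = 2√(D0·τ)/ζ and κ = √(D0/(4τ)).

The fit infers restriction from how far radial diffusivity lies below D0. Any excess in D0 is thus blamed on membranes, raising ζ and shortening τ. Diameter drops, potentially by tens of micrometers, and κ climbs. Axial diffusivity probably supplies such an excess, since fitted D0 in healthy human legs is about nine tenths of it. That fraction is not histologically validated, and salmon need their own.

D0 must therefore come from the radial data. Single voxels are too noisy, because τ and ζ compensate for each other, so average a large region per sample and fit all three parameters freely. With AD denoting mean axial diffusivity above 50 ms, calculate r = D0/AD. Pool r across samples, assign each sample D0 = r·AD, and bracket τ around the regional solutions.

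The remaining ambiguity calls for repeated matching. Draw 100 dictionaries of 1,000 random curves, with ζ spanning 0.1–3 and independent noise equal to the measurement's, and take the median of each voxel's closest matches.

The equations also dictate the checks. Bounded inputs give reasonable outputs even without data, so compare histograms with random draws. Errors in D0 displace τ, so refit at ±10%, reading a pileup at the lower bound as probable overestimation and one at the upper bound as underestimation. Cross-check against the unconstrained regional diameters.

Finally, κ depends only on quantities you constrained. Relate texture to diameter rankings instead.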